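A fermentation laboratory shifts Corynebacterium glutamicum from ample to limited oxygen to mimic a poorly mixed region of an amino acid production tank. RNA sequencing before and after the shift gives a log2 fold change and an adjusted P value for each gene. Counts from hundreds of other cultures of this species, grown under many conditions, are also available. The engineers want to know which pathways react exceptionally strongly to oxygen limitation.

Consider how a log2 fold change (LFC) arises. A stimulus acts on a gene whose regulation permits a wide or narrow range of expression. As a rough model, |LFC| equals the movement typical of that range multiplied by a factor particular to this stimulus. The engineers want the second factor. Sorting by LFC sorts by the product, so wide-ranging stress genes overshadow constrained metabolic ones.

We therefore need the range, called transcriptional plasticity (TP). Replicates reveal only noise within a condition, so TP must come from the diverse collection. Remove genes under 150 bp, normalize by trimmed mean of M-values, and calculate reads per kilobase per million (RPKM). Discard genes unexpressed in over 1% of samples or in the lowest 1% of Shannon diversity, and samples with over 5% of genes unexpressed.

Calculate each gene's mean and standard deviation of log2(RPKM + 1). Because spread depends on expression level, fit standard deviation against mean by LOESS (span 0.7, degree 1). TP is the residual plus the average fitted standard deviation.

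Logarithms turn our product into a sum and restrain extremes. So, for genes with a TP value and adjusted P < 0.05, fit log10|LFC| against log10(TP) by LOESS (span 0.5, degree 1), treating increases and decreases separately. With residual e, the quantity 10^e is observed movement divided by expected movement, which is the factor we wanted. Using that direction's mean fitted value m as an offset and restoring the sign gives:

score = sign(LFC) × (10^e + 10^m).

Run preranked enrichment on descending scores, then on the same genes' LFC. Label pathways gained, lost, or consistent at adjusted P < 0.1.

The reasoning predicts a positive Spearman correlation between TP and |LFC|. Without one, skip the adjustment. For absolute scores it should be near zero, or the span needs revisiting. Pathway-level evidence is limited, so also report a Wald ranking and verify new hits independently.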